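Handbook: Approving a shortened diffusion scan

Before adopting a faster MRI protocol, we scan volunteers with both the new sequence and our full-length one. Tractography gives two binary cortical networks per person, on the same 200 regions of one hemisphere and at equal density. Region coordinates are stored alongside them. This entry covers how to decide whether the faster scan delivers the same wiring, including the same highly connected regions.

Never approve a protocol on max(KS) alone. This score is the largest gap between two networks' cumulative distributions of degree, clustering, betweenness and edge length, with lower being better. It mainly reflects short edges, probably because they close many triangles. Misplaced long edges cost less, although they do more to relocate hubs.

1. Calibrate on the full-length network. Progressively replace edges with absent ones of similar length, moving each once. Work shortest-first, longest-first and randomly, averaging about 30 runs each. Track all four KS components and nodal degree correlation. This shows how much hub displacement a given score can conceal.

2. Measure long edges directly, because this is the check most likely to change the decision. Calculate recovery, meaning shared edges divided by reference edges, below 30 mm, at 30–90 mm and above 90 mm. In each band, also report the fraction of fast-scan edges missing from the reference. Add degree rank correlation to show whether hubs stay put.

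3. Fit two synthetic baselines, one using distance alone and one using similarity between spatially smoothed random maps. If they score as well as the fast scan, its score is weak evidence of anatomical accuracy.

4. Compare pairs of different people at matched parcellation and density to set a minimum standard. With 200 nodes and probabilistic tractography, expect roughly 0.1 for max(KS) and 0.7 for degree correlation. Coarser atlases raise both. Two scans of one person should do at least as well on both.

5. If a wiring rule is proposed to fill in missing edges, compare how often its most probable edges exist with the connection density in each 10 mm window. Chance performance at long distances calls for another rule.

The rewiring evidence rests on one network and does not cover scan protocols, so take your magnitudes from step 1. Weighted and subcortical networks remain untested.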